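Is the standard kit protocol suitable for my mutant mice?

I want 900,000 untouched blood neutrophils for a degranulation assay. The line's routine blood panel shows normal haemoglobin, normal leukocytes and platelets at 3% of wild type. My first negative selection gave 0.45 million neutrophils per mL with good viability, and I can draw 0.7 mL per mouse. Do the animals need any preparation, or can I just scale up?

You can just scale up. The case for preparing donors arises when mice have plenty of platelets and many of them are riding on neutrophils. Those aggregates reduce what comes through negative selection, probably because the kit discards them, and a slow spin will not separate them. Giving a platelet-depleting antibody before the bleed can then improve the harvest.

Your blood panel settles the matter. The aim of that treatment is to cut platelet counts by more than 90%, and your line already sits 97% below wild type. An injection would add a procedure and further bleeding risk to reach a state that these animals are in anyway.

Bleed them terminally into anticoagulant and follow the manufacturer's instructions. For numbers, divide the cells required by the product of yield and bleed volume. That is 0.9 ÷ (0.45 × 0.7), which rounds up to three mice. The margin is narrow and rests on a single prep, so update the figure as you collect more counts.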